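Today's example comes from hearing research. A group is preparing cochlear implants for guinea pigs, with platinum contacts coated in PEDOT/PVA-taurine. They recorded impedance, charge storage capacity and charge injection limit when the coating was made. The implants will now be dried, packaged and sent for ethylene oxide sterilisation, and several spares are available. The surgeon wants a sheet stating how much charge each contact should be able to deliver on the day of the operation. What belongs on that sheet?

The sheet needs a limit measured after sterilisation and rehydration. Copying the fabrication value feels reasonable, since the gas cycle is cool and the dopant is covalently bound. However, you should expect the processed coating to inject less charge, so the old number can overstate what is safe. Storage capacity may look normal at first, which is why you must test with pulses.

Begin by soaking the spares in buffered saline for 24 hours. Record impedance, storage capacity and injection limit. For the limit, deliver charge-balanced biphasic pulses at a fixed phase width, say 100 microseconds. Take the voltage at the end of the cathodic phase and subtract the immediate access voltage. What remains is the polarisation. Increase the current until that reaches −0.6 V against Ag/AgCl, then multiply the current by the phase width and divide by the contact's geometric area.

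Now comes the step that matters most. Dry those same devices, sterilise them, aerate them, rehydrate them fully and repeat every measurement identically. Take a few others through drying and rehydration alone, so you can see what the gas adds. Average the contacts within each device and calculate its after-to-before ratio. Write your expected values and tolerances from the sterilised devices.

You should still be well ahead of bare platinum, but I cannot give you a correction factor. The evidence is thin and does not separate drying from gas exposure.

To check insertion, the usual bench model is 0.6% agarose, entered at 2–6 mm/s, although it does not reproduce a cochlea. Measure in the gel and after withdrawal. Expect little further change from the sterilised baseline. Inspect the coating too, since it can detach while reading well, and agarose can miss failures. Favour low-swelling coatings, insert them dry and avoid reinsertion. Finally, recheck polarisation in the animal at the intended pulse width, because saline cannot establish safe limits in tissue.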